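Until enough time has passed, a slow response looks just like a failed one. Morpholinos, molecules that make cells skip a segment of RNA, act within days in flat cultures. In mature lab-grown retina their effect can build for weeks, possibly because entry and RNA turnover are slow. Judged on the flat-culture timetable, a useful molecule gets discarded. Any deadline imported from a faster system carries this risk.

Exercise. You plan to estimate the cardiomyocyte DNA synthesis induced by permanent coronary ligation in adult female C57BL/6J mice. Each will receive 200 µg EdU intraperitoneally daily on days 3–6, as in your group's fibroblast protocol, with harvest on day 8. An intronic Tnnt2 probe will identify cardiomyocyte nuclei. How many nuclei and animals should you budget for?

Solution. Sample size depends on the frequency of positives, and here that frequency rests on dates chosen for another cell type. The fibroblasts correspond to the flat cultures, and the cardiomyocytes may correspond to the retina. If so, extra animals would only buy a precise underestimate. Simply waiting as long as possible won't do, however, because EdU records only synthesis near each dose, and the response can subside.

In adult male FVB/NJ mice, the peak falls around days 12–15, at least ten times or so above first-week labelling, and is essentially over by a month. The reason is unknown, and your females may differ. First pilot staggered four-day windows across three weeks, holding the dose and two-day harvest delay constant.

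Then size the counts. With k positives, relative error is about 1/√k, so 20% needs 25. At the FVB/NJ peak frequencies of just under 0.5% and 2%, that means roughly 5,500 border zone and 1,300 infarct zone nuclei. Recalculate for your best window, and set animal numbers from the variation between mice in that window.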